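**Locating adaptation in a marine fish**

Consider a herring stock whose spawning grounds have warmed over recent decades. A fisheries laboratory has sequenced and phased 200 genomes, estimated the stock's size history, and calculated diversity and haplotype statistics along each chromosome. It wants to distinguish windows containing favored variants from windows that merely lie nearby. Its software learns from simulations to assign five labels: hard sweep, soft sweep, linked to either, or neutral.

Recently favored alleles may not have fixed. A classifier trained only on completed sweeps usually labels a partial hard sweep as linked, and seldom as soft, even when it is exactly centered. The likely reason is its resemblance to a completed sweep's flank.

Add four simulated classes: partial hard, partial soft, and their linked counterparts, with final frequencies uniform from 0.20 to 0.99. Retraining typically recovers most partial hard sweeps at little cost elsewhere. Because the evidence is mixed, compare both models' confusion matrices on held-out simulations of your stock.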